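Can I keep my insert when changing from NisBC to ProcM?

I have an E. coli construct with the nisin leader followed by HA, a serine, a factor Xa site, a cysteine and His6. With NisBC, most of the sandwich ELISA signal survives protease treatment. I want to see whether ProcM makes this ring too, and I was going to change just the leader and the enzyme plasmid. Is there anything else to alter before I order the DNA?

Go ahead and order it. A change of synthetase is the time to look at your tags, because the enzyme meets them as part of its substrate. Trouble can arise when the very acidic FLAG tag sits near the ring, which NisBC tolerates and ProcM may not. Your insert has HA and His6, already the recommended starting pair for ProcM, so there is nothing to replace. Fit the matching leader, coexpress the enzyme, and compare digested with mock-digested signal, using your usual no-enzyme and alanine controls for background.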